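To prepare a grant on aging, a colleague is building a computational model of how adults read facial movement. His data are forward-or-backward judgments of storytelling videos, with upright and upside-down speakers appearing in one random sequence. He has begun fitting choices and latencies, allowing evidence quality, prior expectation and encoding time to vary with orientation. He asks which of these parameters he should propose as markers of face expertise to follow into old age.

Most people would compare model fits and keep every parameter that changes with inversion. However, a model can fit an effect of the procedure just as well as an effect of expertise. With orientations mixed, an upright face may invite the answer "forward", mimicking a prior expectation. Orientation switches may especially slow inverted trials, mimicking longer encoding. He could spend years tracking distractibility.

Before choosing markers, he should collect data with one orientation per block, switching at a break and reversing the order for half the observers. Clips should match across blocks, with equal numbers of forward and backward trials shuffled within each.

Because support for these explanations is still thin, the best control randomly assigns observers to mixed or blocked sessions of equal length. He should test the design-by-orientation interaction for criterion, sensitivity and log latency, check block order, and refit the model to the blocked data.

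Meanwhile, evidence quality is the most defensible candidate, since the upright sensitivity advantage should survive blocking. The other two belong in the proposal only provisionally.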